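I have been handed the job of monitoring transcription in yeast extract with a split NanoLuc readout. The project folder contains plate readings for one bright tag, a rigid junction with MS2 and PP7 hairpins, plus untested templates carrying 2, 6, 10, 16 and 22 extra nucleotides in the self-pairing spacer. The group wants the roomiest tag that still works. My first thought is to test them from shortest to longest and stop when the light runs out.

These readings arise when two proteins bound to the same RNA bring their luciferase halves together. On a rigid junction, that requires the hairpins to face the right way, and every added base pair turns one by about 33 degrees. Stopping at the first dark tag could therefore hide the one I want.

I need pair counts, so I will fold each full tag. With the spacer supplying both strands, I expect 1, 3, 5, 8 and 11 new pairs. Those give about 33, 99, 165, 264 and 363 degrees. Had I multiplied nucleotides, I would have called the 10-nucleotide addition nearly a full turn, when it is my likeliest blank. I cannot count on the flexible linkers to rescue it.

The 22-nucleotide addition is my candidate. It restores orientation, and its extension of 11 times 0.28 nm, about 3 nm, should only dim it.

I am borrowing this pattern from one scaffold family, so I will measure the whole series. I will titrate purified RNA, compare matched amounts against reporter alone, and include single-hairpin controls, which should stay dark.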